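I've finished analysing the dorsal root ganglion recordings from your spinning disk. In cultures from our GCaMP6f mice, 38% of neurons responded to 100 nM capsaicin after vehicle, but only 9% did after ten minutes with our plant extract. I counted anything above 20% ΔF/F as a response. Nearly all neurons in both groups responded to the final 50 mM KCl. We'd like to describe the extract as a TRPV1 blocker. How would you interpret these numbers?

The extract reduces the proportion of capsaicin responders by about three quarters, which fits TRPV1 block but does not yet establish it. Provided this holds across mice, I would write that it "suppresses capsaicin-evoked calcium responses".

The main alternative is desensitisation, since many plant compounds activate TRPV1 or TRPA1 and leave neurons unresponsive afterwards. Look at the ten-minute incubation, if you recorded it, and compare raw fluorescence just before capsaicin. A rise would suggest activation, and a raised baseline, including extract fluorescence, would also push responses below your 20% threshold.

The KCl result shows that the neurons are viable, but such a strong stimulus can hide partial inhibition of voltage-gated calcium channels and largely bypasses sodium channels. Compare KCl amplitudes as well as responder counts, using the mouse as your replicate.

Next, record throughout extract application, test three or four concentrations, and rechallenge after washout alongside matched vehicle controls, since capsaicin itself desensitises. Include 10 µM capsazepine as a reference. Concentration-dependent, reversible inhibition, with no response to extract alone and intact KCl amplitudes, would make a good case. To call it a blocker, show inhibition of capsaicin currents under voltage clamp, ideally in TRPV1-expressing HEK293 cells.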